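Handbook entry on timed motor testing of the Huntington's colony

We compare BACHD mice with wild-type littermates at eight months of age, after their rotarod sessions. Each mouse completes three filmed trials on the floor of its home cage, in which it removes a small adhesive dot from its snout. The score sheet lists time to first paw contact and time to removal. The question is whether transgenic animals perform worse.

Completion times can mislead on poles and raised beams, where sliding, poor braking or eagerness to escape a height may shorten them. There, BACHD mice aged 2–12 months can finish first despite rotarod deficits, as can young N171-82Q mice on the pole. That pattern varies among laboratories and needs a local pilot. This task takes place on the cage floor, with no height to escape and no way to slide to the finish, so read longer times as poorer performance in the usual way.

1. Score the videos blind to genotype, so that expectations cannot influence the timing.
2. Use the same cutoff for all trials and record failures, because dropping them would hide the worst performers.
3. Report time to contact and time from contact to removal separately, since this helps distinguish noticing the dot from handling it.
4. Summarize the three trials for each mouse, because the animal is the independent unit.
5. Compare genotypes with an ordinary two-sided test and give a confidence interval, so readers can judge the size of any deficit.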